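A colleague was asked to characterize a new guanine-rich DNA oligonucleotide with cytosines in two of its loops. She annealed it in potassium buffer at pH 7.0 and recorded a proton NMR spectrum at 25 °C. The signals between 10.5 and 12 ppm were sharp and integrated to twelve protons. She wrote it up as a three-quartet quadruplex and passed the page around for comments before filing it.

The integration may be correct, but it counts only visible protons. Loop cytosines can form C•C pairs on an outer quartet, and their exchange between protonated and neutral states can erase all four of its iminos near pH 7. Four quartets would then give exactly this spectrum. A colder run cannot exclude that, since the loops may keep moving.

Before filing, she should titrate the same folded sample, without reannealing, and record at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Resolved aromatic peaks should keep their conformer ratios throughout. A new set of peaks would suggest refolding, in which case an acidic count would not describe her original sample.

Where imino intensity is fullest, probably below pH 6, she should calculate quartets as A/(4a). Here A is one conformer's total Hoogsteen imino area and a is its average resolved one-proton area. Cyclic H1–H8 NOEs should confirm each quartet.

Evidence for this effect is limited and the mechanism is inferred, so three may yet be right. The titration will test it.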